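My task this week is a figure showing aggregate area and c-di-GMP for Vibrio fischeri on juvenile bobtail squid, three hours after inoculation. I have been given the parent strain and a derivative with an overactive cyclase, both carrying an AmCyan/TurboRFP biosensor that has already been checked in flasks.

The derivative worries me, because it will express the sensor most. That might scatter its aggregates and spoil both measurements, whatever happened in flasks. The evidence is thin, so I need my own check. I will put GFP-only versions of both strains into separate squid, matching dose and timing, and take all sizes and counts there, with zeros retained. Starting with the derivative, I will see whether sensor aggregates match that constitutive reference in area, number and compactness. Only strains that match get an in-host c-di-GMP value in my figure.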